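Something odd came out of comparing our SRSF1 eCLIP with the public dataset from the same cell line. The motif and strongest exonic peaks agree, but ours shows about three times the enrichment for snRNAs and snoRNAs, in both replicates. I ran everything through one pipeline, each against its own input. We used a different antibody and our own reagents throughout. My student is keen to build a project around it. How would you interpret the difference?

My best bet is a technical difference, most likely the antibody. The shared motif and exonic peaks say that both experiments captured SRSF1, but snRNAs and snoRNAs are abundant and are common CLIP passengers. Your replicates share an antibody and reagents, so they would reproduce an artefact just as well as real binding.

Your antibody may cross-react with another RNA-binding protein or retain more associated RNPs, and anything migrating in the excised region contributes reads. The next candidate is a difference in lysis, RNase digestion or the membrane cut, which can change small RNA recovery in either the IP or the input. Some nitrocellulose products also retain more non-crosslinked RNA than others, although this usually has little effect on enrichment over input. A shared pipeline won't correct for these differences. Real binding is also possible, since SRSF1 has known contacts with U1 snRNP, but that wouldn't readily explain a general rise in snoRNAs.

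I'd start by comparing the small RNA read fractions in the IPs and inputs separately, using deduplicated reads and counting multimappers by family. If the IPs agree and your inputs contain less, the effect is in the denominator. Then look at individual RNAs and crosslink positions. A rise across box C/D snoRNAs would suggest a passenger such as fibrillarin, which runs close to SRSF1, while sharp sites at SRSF1-like motifs in a few RNAs would be more encouraging.

The deciding experiment is to run both antibodies side by side on one crosslinked lysate, in duplicate, with identical cuts and size-matched inputs. Add your antibody on SRSF1-depleted cells, using a short knockdown because the protein is essential. Signal that persists while the exonic peaks fall is off-target. If both antibodies give the enrichment in your hands, look to your protocol or cells. As part of that, image the labelled RNA beside a no-UV IP, and if that lane is strong, compare small RNA enrichment on a second membrane product. If the enrichment is specific to your antibody but depends on SRSF1, confirm it with an endogenous tag and harsher washes to separate direct binding from a partner's.

I'd give your student a month or two for this, and commit to the project only if the signal survives.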